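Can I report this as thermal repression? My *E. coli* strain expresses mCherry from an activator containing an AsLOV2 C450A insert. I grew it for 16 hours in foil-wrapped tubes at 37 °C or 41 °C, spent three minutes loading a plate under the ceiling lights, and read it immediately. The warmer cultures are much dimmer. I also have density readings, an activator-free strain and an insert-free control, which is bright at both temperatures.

Yes, the ordinary comparison works here.

The thing to check with C450A is how long the cells were illuminated. Although the mutant cannot form the usual flavin adduct, continuous blue light of around 6 W/m² overnight can still switch an insertion hybrid off. In an illuminated incubator, that could lower the 37 °C signal and conceal the temperature effect.

Your tubes grew in foil, however, and saw light for only three minutes just before reading. The mCherry you measured had accumulated over hours of darkness. Even an immediate change in transcription would barely alter that pool while you loaded the plate, so you need no light correction or repeat.

Divide each fluorescence reading by its culture density. Then divide the 37 °C value by the 41 °C value, and report that as fold repression with the variation among replicates. Show the activator-free strain alongside it so readers can see how close the off state comes to background. Your bright insert-free control supports attributing the drop to the inserted domain.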